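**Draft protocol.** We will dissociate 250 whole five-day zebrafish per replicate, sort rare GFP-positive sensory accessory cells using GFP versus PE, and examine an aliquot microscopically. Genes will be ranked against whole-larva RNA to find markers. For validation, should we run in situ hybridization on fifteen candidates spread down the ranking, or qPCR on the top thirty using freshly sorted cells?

**Comments.** Only fluorescence vouches for these cells, and a label exposed to unexamined tissues often picks out additional populations. A supposedly neuronal promoter, delivered to newborn gerbil ears, can also light up hair cells, which routine thin sections barely sample.

Your unnoticed population could be digestive cells, whether autofluorescent or weakly expressing the reporter. A fresh sort would collect them again, and qPCR would then endorse their genes as sensory markers.

Choose hybridization. Even with your gate and visual check, abundant enzymes exclusive to the pancreas can finish ahead of both stress genes and the markers you want.

1. Annotate the leading genes by tissue, setting aside any pancreatic block and genes that follow it across replicates.
2. Use known, tissue-restricted markers to decide how deep to look, possibly past rank 150.
3. Probe fifteen candidates across that range in intact larvae, expecting only a few to stain the target cells alone.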